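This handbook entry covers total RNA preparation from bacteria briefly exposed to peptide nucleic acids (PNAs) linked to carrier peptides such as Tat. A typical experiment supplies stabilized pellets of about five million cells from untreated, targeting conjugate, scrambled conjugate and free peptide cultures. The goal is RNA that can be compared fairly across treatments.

1. Incubate pellets in TE (pH 8.0) with 0.5 mg/mL lysozyme for 5 minutes at room temperature. Hot formamide can substantially alter apparent 23S and 16S sizes following Tat-PNA treatment, and columns do not correct this.
2. Add 3.5 volumes of RLT, adjust to 60% ethanol, and load miRNeasy columns to retain short RNAs too.
3. Verify on a denaturing gel that rRNA matches the untreated control for every intact conjugate. Free Tat and other conjugates can pass where Tat-PNA fails.
4. Recheck whenever species, density or dose changes, because the evidence covers one Salmonella strain.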